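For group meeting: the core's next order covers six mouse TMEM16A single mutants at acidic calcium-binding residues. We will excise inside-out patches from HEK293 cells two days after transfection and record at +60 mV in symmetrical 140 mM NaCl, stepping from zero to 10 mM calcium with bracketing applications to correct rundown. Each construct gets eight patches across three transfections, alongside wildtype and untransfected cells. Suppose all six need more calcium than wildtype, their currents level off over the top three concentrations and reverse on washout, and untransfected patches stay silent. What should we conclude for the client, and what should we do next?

Silent untransfected patches and currents that disappear on washout make endogenous channels or deteriorating seals unlikely explanations. Rundown could flatten the top of a curve and imitate saturation, but our bracketing applications correct for that. With a plateau across three concentrations, we should have a usable maximum for each mutant, so its half-activating concentration needs no extrapolation.

Could 10 mM calcium itself distort the curves? If we add it as the chloride salt without compensation, internal chloride rises from 140 to 160 mM, moving the reversal potential by about 3.4 mV. That costs roughly 6% of our driving force at the highest concentration and under 1% at 1 mM, too little to create a severalfold shift or a convincing plateau. Millimolar calcium may also screen surface charge or act at weaker sites, which makes us somewhat less sure of the exact values for the most impaired mutants. However, wildtype should half-activate around a micromolar, far below where those effects matter, so they would not explain why the mutants need more.

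Poor expression would shrink the currents without moving curves normalized within each patch, and eight patches across three transfections make one odd culture an unlikely cause. The remaining risk is overinterpretation. Calcium binding and channel opening are coupled, so a mutation that makes opening harder can shift the curve just as weaker binding does. The positions of these residues favour a binding effect, but our midpoints are not dissociation constants.

We can tell the client with good confidence that all six substitutions reduce apparent calcium sensitivity at +60 mV while leaving channels that activate reversibly, consistent with these residues contributing to calcium sensing. Next we fit the individual patches, deliver EC50 values, Hill slopes and shifts from wildtype with confidence intervals, and close the order without further recordings.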